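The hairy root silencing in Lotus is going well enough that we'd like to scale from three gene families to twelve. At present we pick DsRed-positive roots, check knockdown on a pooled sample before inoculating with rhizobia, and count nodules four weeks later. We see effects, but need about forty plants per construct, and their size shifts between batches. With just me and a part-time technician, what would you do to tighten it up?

I'd reduce each plant to one transgenic root and compare it only with controls from its own batch. Each hairy root is an independent transformation, so your pooled check hides a mixture of strong and weak silencing, which is probably why you need forty plants. Keep one vigorous, uniformly DsRed-positive root and remove the rest, since their nodules suppress nodulation elsewhere on the plant. Trim any regrowth before inoculating.

The batch shifts probably reflect plant vigour and growing conditions. Fix the seed lot, plant age, substrate and nitrate (0.5 mM or less), and give a measured dose of fresh M. loti, say 1 mL at OD600 0.02. Randomise positions and include a GUS hairpin control every time, plus a proven construct to flag bad batches.

For two people, I'd run four families at a time, starting a batch every three weeks or so. Put each family in two batches of 10 to 12 plants, with about 20 controls per batch. Check that number first by resampling your existing counts, as subtle effects may still need forty. Analyse counts with a negative binomial model that includes batch and root length.

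Move the knockdown check to harvest. Photograph roots for blind counting later, freeze them individually, and run qPCR on about six per construct, covering the main paralogues with primers outside the hairpin fragment. This also helps separate failed silencing from a true negative. A paralogue that is down before inoculation might escape afterwards. That's uncertain in Lotus, so check each one separately against the inoculated controls before calling a family dispensable. For nodule-induced genes, compare matched tissue, since fewer nodules alone will lower the transcript. Scoring at three weeks is worth trying, though I'd keep four for maturation phenotypes.

Confirm only the hits with a second, non-overlapping hairpin. Where one or two genes dominate a family's expression, LORE1 mutants from Lotus Base will be less work in the long run, and multiplex CRISPR is the fallback when silencing stays weak. Before scaling up, try the single-root version on your best current construct to see how many plants it saves.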